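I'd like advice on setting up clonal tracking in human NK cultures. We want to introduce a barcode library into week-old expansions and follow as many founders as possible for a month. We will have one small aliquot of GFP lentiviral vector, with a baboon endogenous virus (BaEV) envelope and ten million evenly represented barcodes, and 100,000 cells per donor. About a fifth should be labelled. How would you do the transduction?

Unrelated founders sharing a barcode is the customary concern, but your library is so much larger than your cell number that this will be rare.

The harder constraint is that a fixed supply of particles must make successful contact with cells in suspension. In such a process, yield depends on the surrounding liquid as well as on the dose. People tend to use whatever the cells already grow in, and then accept its efficiency as a property of the cells.

For you, that would mean medium of about 0.8 centipoise (cP), in which a small aliquot could miss your labelling target. Uncommon clones would go unmarked, and the culture could look less diverse than it is.

BaEV transduction of NK cells turns out to peak near 3 cP, at roughly five to eight times the ordinary level. The vector may stay longer at its receptors, which these cells express abundantly, but the mechanism is unsettled. Viability and expansion are not detectably affected.

I would therefore thicken with roughly 56 kDa methylcellulose. Prepare a 3% stock in basal medium, and use a capillary viscometer at 37°C to find the dilution giving 3 cP. For a final 200 µL, including cells and vector, the stock volume in µL is 200 × the required percentage / 3. Include 100 U/mL IL-2 and no commercial enhancer, since those contribute nothing extra. Wash with warm medium after 24 hours. Run a downward vector titration under these conditions first, read GFP on day nine, and take the dose that labels a fifth, so that most founders carry just one barcode.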